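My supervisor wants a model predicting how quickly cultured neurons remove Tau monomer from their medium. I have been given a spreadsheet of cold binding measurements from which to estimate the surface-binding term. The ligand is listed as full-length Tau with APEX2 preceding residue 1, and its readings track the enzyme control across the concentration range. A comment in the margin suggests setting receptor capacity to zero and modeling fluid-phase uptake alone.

If I enter zero, every clearance prediction will inherit what may be a property of the reagent. The enzyme sits on Tau's N-terminus, where it can suppress cell binding completely, apparently by blocking a region that contacts the membrane. Intact heparin-binding repeats do not protect against this. These readings therefore cannot distinguish neurons without sites from a ligand that cannot reach them.

I will leave the term undetermined and request Tau with a C-terminal APEX2. The bench team should compare it with the present fusion and free enzyme, first on an easy cell line, using identical molar doses on either side of 200 nM. I will specify 30 minutes at 4 °C, no serum, cold rinses, and immunoblots that include inputs.

For each dose I will subtract the enzyme control. Whichever fusion then shows increasing binding should be measured on neurons to inform my model. If neither does, I need data for untagged Tau. Support for this tag effect comes from a narrow set of conditions, so I cannot assume that our neurons bind Tau either.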